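Expectations formed on one class of cases make a new class seem more similar than it is.

Programs that count membrane-spanning helices earn their ratings on diverse proteins. Within a single family, some do far worse, possibly because one weakness recurs in every relative. The advertised accuracy then overstates how many counts are right.

Likewise, a faster calcium indicator can give much smaller peaks in stimulated neurons than its predecessor, probably in part because brief peaks fall between frames. Judged by the old norms, healthy animals look impaired. Both benchmarks were applied beyond their source.

Exercise

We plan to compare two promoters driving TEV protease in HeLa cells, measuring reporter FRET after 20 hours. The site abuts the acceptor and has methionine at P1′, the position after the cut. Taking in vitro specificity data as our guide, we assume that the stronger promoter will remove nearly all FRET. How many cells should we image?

Solution

The in vitro data are the inherited benchmark, and the cellular reporter is the unfamiliar case. The assumed effect is too large, so any calculated sample will be too small, and both promoters may appear inactive.

A site against a folded domain can keep over half its FRET overnight even with glycine, probably because the protease has trouble reaching it. With methionine, expect almost no drop. New norms alone cannot rescue so small a signal.

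Restore glycine and place a charged spacer of about ten residues after the site. This allows almost complete cleavage and preserves the released acceptor. Titrate the protease plasmid, choose a subsaturating dose so that promoter differences show, and calculate cell numbers from that pilot.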